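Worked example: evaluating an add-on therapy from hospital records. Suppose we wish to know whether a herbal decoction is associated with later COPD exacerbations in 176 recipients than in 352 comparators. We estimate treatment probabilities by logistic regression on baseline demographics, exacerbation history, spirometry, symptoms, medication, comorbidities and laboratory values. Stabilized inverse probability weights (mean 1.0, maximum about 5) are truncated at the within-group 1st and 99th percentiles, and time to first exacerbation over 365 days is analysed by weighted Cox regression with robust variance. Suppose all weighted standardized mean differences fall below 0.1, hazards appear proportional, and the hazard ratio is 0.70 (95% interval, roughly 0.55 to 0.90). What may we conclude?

We first ask whether the weighting worked. A mean of 1.0 is what stabilized weights should have, and a maximum near 5 among 528 patients gives little sign that a few individuals dominate. Truncation alters only about two recipients and four comparators at each end. It could let some imbalance back in, but standardized differences below 0.1 show that the weighted groups are similar on the measured covariates.

Next we read the estimate. Since hazards appear proportional, one ratio reasonably summarizes the year: among patients still free of exacerbation, recipients had first events at a rate about 30% lower. The interval excludes 1 and is compatible with a rate roughly 10% to 45% lower. For illustration, if 50% of comparators had an exacerbation within the year, the corresponding proportion of recipients would be 1 − 0.5^0.70, or about 38%.

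Finally, we consider what kind of claim this supports. Treatment was not randomized, so recipients might differ in something unrecorded, such as inhaler adherence. To explain the whole estimate, that factor would need to be roughly twice as common in one group and roughly double the risk, over and above exacerbation history, spirometry, symptoms and medication. The strongest known predictors are already balanced, so a slight leftover difference would not suffice. Records cannot exclude a larger one, which is why proof of efficacy would call for a trial, but our question was about association, and the analysis answers it.

We conclude that, after adjustment for measured baseline characteristics, the add-on decoction was associated with a longer time to first COPD exacerbation, with an approximately 30% lower hazard over 365 days (hazard ratio 0.70, 95% interval roughly 0.55 to 0.90).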